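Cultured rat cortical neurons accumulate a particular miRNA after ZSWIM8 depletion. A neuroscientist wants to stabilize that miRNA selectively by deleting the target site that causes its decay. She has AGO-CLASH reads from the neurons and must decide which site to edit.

Chimera yield scales roughly as expression × occupancy × ligation efficiency. None of these measures the AGO rearrangement behind decay, so reads demonstrate only binding.

Rearrangement usually needs both miRNA ends paired. Therefore, require a perfect seed, at most seven successive mismatches afterward, and at least six successive pairs within the final 13 nucleotides. Useful pairing tends to be conserved, so require positive vertebrate phyloP for both segments.

Ordinary targets also match the seed, so rank by 3′-region binding energy alone, lowest first. Support is mixed across labs, so test the ranking on known triggers.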